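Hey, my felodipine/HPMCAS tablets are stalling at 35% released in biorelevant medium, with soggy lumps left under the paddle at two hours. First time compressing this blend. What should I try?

Those lumps suggest the tablet is gelling before it can disintegrate, which is common when dispersion particles are pressed together. I'd first dilute the dispersion to 50% of tablet weight or less, with 6 to 8% croscarmellose, 0.5% silica, 0.5% magnesium stearate, and the balance microcrystalline cellulose and lactose or mannitol. Compress to about 1.5 to 2 MPa tensile strength, and aim for disintegration within five to ten minutes. If you granulate, split the disintegrant between the inside and outside of the granules.

Before remaking anything, run an intact tablet, a gently crushed one and the uncompressed blend side by side at the same dose. If only the intact tablet stalls, it's disintegration. Should the new blend still gel, try crospovidone or add 5 to 10% sodium chloride, which can help break up the gel layer.

If the powder stalls too, check the medium next. HPMCAS needs roughly pH 5.5, 6.0 or 6.8 for the L, M and H grades, so H struggles in FaSSIF and all three do in pH 5 FeSSIF. The polymer can also acidify a weak buffer. Measure the final pH and repeat in pH 6.8 phosphate with the same bile content. If that fixes it, consider a lower-pH grade.

Also convert 35% into a concentration. Felodipine's amorphous solubility is only around 10 µg/mL in plain buffer, though higher with bile micelles, so you may have reached the medium's ceiling. If halving the dose roughly doubles the percentage released, that's your limit.

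Finally, look at a lump under polarized light, alongside a placebo because cellulose and lactose are birefringent too. Drug crystals, confirmed by XRPD, or persistently slow powder release would send me to a lower drug loading, around 15 to 20%. Use 75 rpm to limit coning, and protect the samples from light, since felodipine is photosensitive.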